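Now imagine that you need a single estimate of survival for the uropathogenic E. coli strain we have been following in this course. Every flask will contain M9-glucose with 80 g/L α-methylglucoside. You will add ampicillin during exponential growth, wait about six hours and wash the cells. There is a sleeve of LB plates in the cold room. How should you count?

Use the LB plates. You would have reason to worry if this strain met ampicillin in plain M9-glucose, where plating finds about a fiftieth of the survivors. Any comparison including that medium would call for most probable number counts in liquid throughout. But look at what is in our flasks. They all contain 80 g/L α-methylglucoside, and there this strain's colony counts agree with imaging of regrowth. So plate washed samples from before and after treatment, correct for dilution, and report the final count divided by the initial one.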